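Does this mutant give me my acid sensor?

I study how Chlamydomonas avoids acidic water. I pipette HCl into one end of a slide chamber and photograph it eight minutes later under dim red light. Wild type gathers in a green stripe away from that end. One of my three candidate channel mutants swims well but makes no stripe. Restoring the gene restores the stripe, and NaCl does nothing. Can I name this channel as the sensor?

Best answer: Not yet. Your dose may acidify the entire slide, so a stripeless mutant could still flee a gradient normally. Rescue and NaCl cannot distinguish those possibilities.

Check the mixed pH. Then leak acid continuously from a microinjection needle, slowly enough to leave bulk pH unchanged and cells unpushed. Film from five seconds before insertion to 30 seconds after, comparing swimmer counts near the tip with baseline. Include double and triple mutants, since channels can cover for each other. This approach comes from bacteria, so establish timing with wild-type algae first.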